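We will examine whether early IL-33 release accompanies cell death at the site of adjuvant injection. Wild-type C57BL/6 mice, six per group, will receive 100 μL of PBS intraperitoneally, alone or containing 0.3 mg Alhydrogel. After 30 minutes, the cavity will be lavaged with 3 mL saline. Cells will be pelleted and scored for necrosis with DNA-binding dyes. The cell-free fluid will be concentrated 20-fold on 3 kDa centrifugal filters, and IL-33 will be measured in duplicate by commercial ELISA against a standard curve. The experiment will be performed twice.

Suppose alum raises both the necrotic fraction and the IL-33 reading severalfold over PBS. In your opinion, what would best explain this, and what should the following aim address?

IL-33 is stored preformed in nuclei and escapes when membranes rupture. Thirty minutes is too short for much new synthesis but sufficient for particle-induced injury, so a parallel rise in necrosis and extracellular IL-33 fits passive release.

One concern is that concentrated alum or cell debris could generate a nonspecific ELISA signal. However, Alhydrogel aggregates should largely sediment with the cells, and a sandwich assay requires recognition by two antibodies. An artefact would have to supply most of a severalfold increase, which is unlikely from this carryover. Alum is more likely to adsorb protein and lower recovery. Dilution linearity and spike recovery would provide a simple check, but interference is not the leading explanation.

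A more substantial limit concerns the source. Lavage mainly samples free leukocytes, whereas mesothelial and stromal cells are richer stores of IL-33. The dead cells counted may therefore report the injury without being the cells that released the cytokine. This limits attribution but leaves the association intact.

The best explanation is that alum rapidly causes local necrosis, releasing preformed IL-33 as an alarmin, although the measurements alone show association. The next aim should ask whether that IL-33 contributes to alum's activity. Wild-type mice should be compared with IL-33-deficient or ST2-blocked mice for early cytokines such as IL-5, neutrophil and eosinophil recruitment, and antibody responses to a co-injected antigen. Innate and antibody outcomes should be judged separately, since they may differ in their dependence on IL-33. Lavage from the deficient mice would also confirm ELISA specificity.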